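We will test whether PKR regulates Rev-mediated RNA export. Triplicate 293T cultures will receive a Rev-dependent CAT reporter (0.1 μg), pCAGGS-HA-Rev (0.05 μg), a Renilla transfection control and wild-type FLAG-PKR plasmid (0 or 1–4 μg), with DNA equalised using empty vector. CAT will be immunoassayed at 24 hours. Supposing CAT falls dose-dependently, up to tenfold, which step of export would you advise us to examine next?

I would not examine any export step yet, because the fall in CAT is what you would expect from inhibited translation. Overexpressed wild-type PKR readily activates and phosphorylates eIF2α, reducing synthesis of both CAT and Rev. Your 10- to 40-fold excess of PKR plasmid over reporter makes a tenfold decline plausible without any direct effect on export. Renilla normalisation cannot settle this, since transcripts differ in their sensitivity to PKR.

Inspect the raw Renilla values, blot for HA-Rev and phosphorylated eIF2α, and include kinase-dead K296R PKR and a Rev-independent CAT reporter. Then measure unspliced reporter RNA in nuclear and cytoplasmic fractions. Pursue export only if the cytoplasmic share falls at comparable Rev levels.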